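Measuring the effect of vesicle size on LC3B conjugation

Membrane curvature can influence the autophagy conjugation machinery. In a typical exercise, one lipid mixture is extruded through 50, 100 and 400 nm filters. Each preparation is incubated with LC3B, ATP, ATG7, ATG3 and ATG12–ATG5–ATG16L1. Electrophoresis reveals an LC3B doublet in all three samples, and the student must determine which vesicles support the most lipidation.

Fractionate the reactions before denaturing them. The doublet's faster member can contain both LC3B-II and soluble AMPylated LC3B, an intermediate produced by ATG7. Counting both inflates the yield and may obscure differences between vesicles. This overlap is known from TECPR1 reactions and is expected with ATG16L1, but its extent must be checked locally.

Preclear the proteins and prepare controls that individually omit ATG3, liposomes and ATP. A fast supernatant band without ATG3 exposes the intermediate. The ATP omission cannot do so alone, as it prevents lipidation and AMPylation alike.

Centrifuge for 30 minutes at about 180,000 × g, then draw off all the liquid without delay. Make pellet and supernatant up to matching volumes in sample buffer and run equal portions. Measure unsaturated Coomassie bands, using control pellets to establish background.

**Lipidation (%) = 100 × fast pellet band / total LC3B in pellet plus supernatant.**

Small vesicles sediment less readily, and any left in suspension make lipidation look too low. Verify recovery at every size with a fluorescent lipid, and use longer spins or flotation when necessary.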